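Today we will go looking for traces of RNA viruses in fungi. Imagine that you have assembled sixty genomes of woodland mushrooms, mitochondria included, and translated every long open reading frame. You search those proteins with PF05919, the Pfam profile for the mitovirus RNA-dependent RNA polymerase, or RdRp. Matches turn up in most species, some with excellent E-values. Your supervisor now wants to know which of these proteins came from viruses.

Make each protein compete on two profiles, one for RdRp and one for reverse transcriptase, or RT. Subtract the RT bit score from the RdRp bit score, and keep the protein only if the answer is clearly positive.

Where do you get the two profiles? Draw a tree of the alignment behind PF05919, label its groups using members of known function, and train on each group separately. That alignment has included RT relatives, and fungal mitochondria often carry such proteins in their group II introns. An excellent E-value may therefore mean only that one intron protein resembles another. A stricter cutoff cannot be trusted to fix that. Should your release prove clean, omit the split but retain a comparison with RTs.

To learn what "clearly positive" means, score known RdRps and RTs that you left out of training. Then drop survivors that BLAST or PalmScan identifies as RT-like, and ask for two more signs of an RdRp, such as a PalmScan RdRp core and a Foldseek bit score above 100 against an RdRp. Claiming integration also takes host flanking DNA.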